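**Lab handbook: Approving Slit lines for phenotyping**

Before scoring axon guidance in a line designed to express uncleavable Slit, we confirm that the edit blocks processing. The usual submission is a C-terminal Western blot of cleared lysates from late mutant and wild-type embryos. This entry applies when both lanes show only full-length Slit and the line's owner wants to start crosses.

1. **Require a detectable fragment in wild type.** Otherwise, blocked cleavage and failed recovery look identical.
2. **Probe the N terminus.** A roughly 150 kDa fragment in the mutant means cleavage persists.
3. **Inspect both 80 and 40 kDa.** Labs differ for unknown reasons, finding the larger C-terminal band without collagenase or the smaller mainly after digestion. Check which applies here.
4. **Blot the medium and insoluble pellet.** Either could hold a fragment that seems degraded. Collect medium from gently dissociated embryos at 4,000 × g for five minutes, and extract the lysate pellet in hot SDS.
5. **Test for matrix retention.** Add 2 µL of 10 mg/mL type VII collagenase to washed cells in 20 µL of PBS. After 20 minutes at room temperature, spin at 4,000 × g for seven minutes and blot both fractions, since release may be incomplete.
6. **Control the digestion.** Include untreated cells and enzyme-treated soluble Slit, because the enzyme could create a band.
7. **Approve only on matched evidence.** Fragments should be clear in wild type and undetectable in identically prepared mutants expressing comparable Slit.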